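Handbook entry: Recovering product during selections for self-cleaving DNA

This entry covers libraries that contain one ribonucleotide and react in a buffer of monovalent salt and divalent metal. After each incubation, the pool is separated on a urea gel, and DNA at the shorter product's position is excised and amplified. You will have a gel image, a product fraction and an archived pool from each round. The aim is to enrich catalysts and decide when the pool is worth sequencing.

Do not simply mix the reaction with loading buffer. Its cations allow some uncut guanine-rich strands to adopt compact folds that survive electrophoresis and land in the product slice. These strands are then amplified every round.

1. Prepare the gel first, so that heated samples never have to wait.
2. Add a twofold excess of EDTA over divalent metal. This stops the reaction and limits RNA hydrolysis on heating.
3. Precipitate with ethanol and wash with 70% ethanol. Chelation does not remove sodium, which can drive folding by itself.
4. Take up the pellet in loading buffer containing 7 M urea and EDTA. Add no salt, since potassium, ammonium and lithium also promote folding.
5. Heat at 90 °C for five minutes and load at once. Timing is critical, because with salt present a large share can refold in a few minutes. A warm gel may be too cool to undo this.

As soon as a product band appears, verify scission. Neither enrichment nor a metal requirement proves it.

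6. Detect both fragments, preferably with distinct labels flanking the site. Cleaved strands give separate labelled pieces, while folded strands carry both labels in one fast band.
7. Elute that band, heat it without salt, and rerun it immediately alongside size markers. Intact DNA reverts to the full-length position.
8. Run a ribonucleotide-free version using whichever workup first produced the band. Any fast band it gives cannot come from RNA cleavage.
9. Inspect sequences for conserved guanine runs. Treat them only as a warning, because genuine catalysts may have them.
10. If folded strands dominate, return to an early pool and follow steps 1–5, since later pools may have lost their catalysts.

Evidence for this artifact is limited. Its frequency, the separate benefits of steps 2 and 3, and the effect of formamide are unknown. Check any altered procedure with steps 6–8.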